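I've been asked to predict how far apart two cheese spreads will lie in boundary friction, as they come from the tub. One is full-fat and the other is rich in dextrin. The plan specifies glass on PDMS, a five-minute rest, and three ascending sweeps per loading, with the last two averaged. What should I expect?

The readings we keep all come from material that has already been through the test. Where measuring permanently alters a sample, such readings describe the aftermath, however well they agree.

For spreads, the alteration is probably droplets joining into a fat film. Dextrin-rich recipes tend to change little, while full-fat ones lose more of their peak. So I expect two tidy curves, with the full-fat one too low. It probably has the lower peak to begin with, but unequal losses would distort the gap, and we could misjudge how different the products are. I can't put a size on that beforehand.

I'll ask to take the representative curves from first sweeps instead, using a fresh aliquot per replicate and no running-in on the sample. Sweeps two and three will each get their own average. Each aliquot's fall in peak friction, (μ₁ − μ₃)/μ₁, will then give me a measure of shear stability.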